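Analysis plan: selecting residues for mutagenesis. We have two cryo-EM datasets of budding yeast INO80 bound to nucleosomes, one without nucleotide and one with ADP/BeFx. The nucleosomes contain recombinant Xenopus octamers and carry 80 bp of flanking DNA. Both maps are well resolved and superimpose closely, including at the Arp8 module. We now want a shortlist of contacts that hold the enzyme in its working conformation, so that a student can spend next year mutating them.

The shortlist must wait for maps on yeast histones. Frog nucleosomes probably hold yeast INO80 in a ground state even with the analog present, so the current maps could direct a year of work at the wrong contacts. Their similarity applies only to that substrate.

1. Assemble nucleosomes on the same DNA with yeast H2A, H2B and H3. This is the decisive change. Retain Xenopus H4, which affects rates by twofold at most and is easier to produce than yeast H4.

2. Before making grids, assay both substrates under saturating, single-turnover conditions, using 40 nM INO80 and 10 nM nucleosomes. Run both at 10°C, because the yeast reaction is nearly over in seconds at 30°C.

3. Fit the fraction remodeled to y = p + (y0 − p)exp(−kt), where y0 is the initial fraction, p the plateau and k the rate constant. Expect yeast histones to raise k by a factor of several tens. A normal response to flank length cannot replace this comparison, since both substrates give one.

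4. If the rates differ, replace H2A–H2B and H3 separately, and check whether their fold effects multiply to the total. Neither partial replacement should be enough for the grids.

5. Image the matched complex with and without ADP/BeFx. Pool the particles, classify them, and trace each back to its condition. Retain good particles without Arp8 module density, as they may be the activated population we want.

6. Compare nucleotide occupancy, ATPase lobe closure, DNA unwrapping and module density. With the analog, look for closed lobes, further unwrapping and a fainter module.

7. Shortlist well-resolved contacts that form or break between the states.

We will treat these candidates as hypotheses. Weak density with an analog only suggests that the module moves, and its connection to faster sliding is a correlation. The mutants will therefore be tested in sliding assays with ATP, again on matched nucleosomes.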